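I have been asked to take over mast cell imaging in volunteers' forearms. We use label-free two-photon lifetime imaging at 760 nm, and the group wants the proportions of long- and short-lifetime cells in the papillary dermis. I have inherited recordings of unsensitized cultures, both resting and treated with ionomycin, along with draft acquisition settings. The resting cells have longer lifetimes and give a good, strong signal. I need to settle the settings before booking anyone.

Which cells will be hardest to see? The cultures suggest the short-lifetime ones, but living dermis reverses that order. There, long-lifetime cells are about 2.5 to 3 times dimmer. If I tune on the obvious spots, I will selectively lose part of the population I am counting.

So I need a skin pilot. I will search near capillary loops, 80–120 µm deep, for granular cells about 10 µm across, including faint ones in collagen gaps. I will fit two exponentials and provisionally group amplitude-weighted mean lifetimes above 1,000 ps and below 800 ps, checking shape because other cells have overlapping lifetimes.

The expected ratio comes from one instrument, so I will measure ours at matched depths. At fixed, safe power, my exposure will be pilot time × required photons / pilot photons, using the dim group's binned counts. My detection threshold must admit those cells too.

Then I will rescan some fields for longer with a lower threshold. A rising long-lifetime fraction means I was still missing cells. I will report lifetime groups, since activation in tissue remains unproven.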